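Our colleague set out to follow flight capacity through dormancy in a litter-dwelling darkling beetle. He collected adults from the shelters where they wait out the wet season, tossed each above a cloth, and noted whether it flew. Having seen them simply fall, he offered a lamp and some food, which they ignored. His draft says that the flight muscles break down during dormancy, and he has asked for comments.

The conclusion goes beyond the observations. Dormant darkling beetles can disregard tossing, light and food while their flight remains intact, so all three negatives may reflect the same lack of motivation. He has yet to try what apparently sent them into shelter, which is wetness.

We recommend confining fresh dormant adults to a wet island. An earthen tile half covered by water in a plastic tray will do, provided its exposed face is wet and it touches no wall. The wet surface prompts departure, and the surrounding water prevents departure on foot. He should release about 20 randomly selected beetles there and record how many fly, remain or enter the water. Monthly repeats should continue past arousal, with the same water level, time of day and piloted waiting period. If he needs independent observations, he should test singly, since neighbors may set each other off.

Takeoffs would refute complete flight loss. Their absence would prove little, because this approach has only qualitative support from one species. The sentence about muscles should go unless dissection supports it.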